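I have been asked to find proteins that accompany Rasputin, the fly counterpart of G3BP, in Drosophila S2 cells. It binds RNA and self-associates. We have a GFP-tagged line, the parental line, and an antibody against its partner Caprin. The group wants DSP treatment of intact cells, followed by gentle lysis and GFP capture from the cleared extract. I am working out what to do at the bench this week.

The routine choice would be 0.5–2 mM DSP, but that could stitch Rasputin's assemblies into networks that I would discard after the spin. For an FMRP fragment, the range that preserves solubility is around 1–10 µM, roughly 100-fold lower. Even stepping down to 50 µM would miss such a window. Carrying this over to a fly protein is plausible but untested, so 10 µM is only my starting guess.

First, I will set up matched samples for 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. I will make 10 mM DSP fresh, at 4.04 mg/mL in dry DMSO, and prepare a 100× stock for each dose. Cell density and volume must stay fixed, including when I scale up, because the amount of reagent per cell may matter.

Next, I will wash the cells, treat them in PBS for 30 minutes at room temperature, and stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes. My lysis buffer will be 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. I must save the pellets.

Then I will run equal cell equivalents of each pellet and supernatant on reducing gels, probe for GFP and Caprin, and plot pellet signal over soluble signal against dose. My working dose is the highest before either curve climbs clearly above the untreated value. If the climb starts at 0.5 µM, I will extend the series downward.

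I still need evidence of crosslinking, so I will look for slower bands on a non-reducing gel and see whether more Caprin comes down than without DSP. Once bait enrichment is confirmed, I can submit at least three replicates alongside identically crosslinked parental cells. Hits may be indirect or bridged by RNA. Any change of bait, expression level or buffer means titrating again.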